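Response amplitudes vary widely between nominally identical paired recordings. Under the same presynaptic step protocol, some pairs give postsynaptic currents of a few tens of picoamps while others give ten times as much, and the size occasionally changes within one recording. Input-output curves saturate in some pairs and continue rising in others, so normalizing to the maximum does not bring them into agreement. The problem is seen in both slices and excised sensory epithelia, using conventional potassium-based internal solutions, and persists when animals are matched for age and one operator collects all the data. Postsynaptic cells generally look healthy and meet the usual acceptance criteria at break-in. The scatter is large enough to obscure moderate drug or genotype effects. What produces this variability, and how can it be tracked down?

The first suspect is that identical commands are not delivering identical stimuli. With a potassium internal, presynaptic steps evoke large outward currents that cause both voltage error and extracellular potassium buildup, on top of real differences between connections.

1. Presynaptic series resistance changes the voltage reached. A 3 nA current through 10 MΩ uncompensated loses 30 mV, so some cells reach maximal release while others never do, and drifting access changes the response mid-recording. Keep access below about 15 MΩ, compensate 70 to 80%, and reduce the outward current.
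2. Potassium accumulates between the cells. The resulting inward current depends on efflux and cleft geometry, and can keep growing after release saturates. A presynaptic caesium or NMDG internal with 10 to 20 mM TEA reduces both this and the voltage error.
3. Pairs differ in their number of release sites. This alone can give a tenfold range, though it does not explain drift. Standardize location, cell subtype and depth.
4. Release runs down or depresses. Allow 15 to 30 seconds between steps, randomize their order, and use fresh ATP and GTP or perforated patch.
5. Postsynaptic access deteriorates. Monitor both cells on every sweep and reject changes above 20%.
6. The presynaptic seal fails. If that pipette lies close to the postsynaptic membrane, depolarizing commands can drive potassium onto it, giving a graded current that mimics transmission. Symmetric postsynaptic jumps at step onset and offset are a clue.

Start with existing records, inspecting presynaptic currents before leak subtraction. Exclude sweeps showing seal failure: a huge holding current, no membrane capacity transient and a straight current-voltage line through the origin. Partial failures may be less obvious. Plot the remaining responses against corrected presynaptic voltage (command minus current times uncompensated resistance) and against presynaptic outward current. If correction aligns the curve shapes, voltage error is responsible. If responses follow outward current, suspect potassium.

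Next, step toward +60 mV, where calcium-dependent release during the step should fall while potassium efflux keeps rising. Repeat with receptor antagonists, since the surviving current estimates the nonsynaptic contribution provided the seal is intact, and include a hyperpolarizing step to detect electrical coupling. Then interleave potassium and caesium recordings.

If scatter remains, compare quantal size and content, because similar minis with different evoked responses indicate real differences in release. Test drugs within pairs against time-matched controls, and size genotype comparisons from the measured variance, accounting for animal.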